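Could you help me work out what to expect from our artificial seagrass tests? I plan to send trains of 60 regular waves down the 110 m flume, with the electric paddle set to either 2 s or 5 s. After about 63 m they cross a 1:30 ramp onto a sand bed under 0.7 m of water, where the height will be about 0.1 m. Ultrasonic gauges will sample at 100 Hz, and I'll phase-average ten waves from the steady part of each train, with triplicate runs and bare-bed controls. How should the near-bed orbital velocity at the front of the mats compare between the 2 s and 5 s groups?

I'll start with linear wave theory, where the near-bed velocity amplitude is πH divided by T sinh(kh). In 0.7 m of water, the 2 s wave is about 4.6 m long, with kh near 0.95, giving 0.14 m/s. The 5 s wave is about 13 m long, with kh near 0.34, giving 0.18 m/s.

Could the period change on the way? A fixed ramp alters wavelength and height but conserves frequency, and electric paddle timing errors should be well under a percent. The 2 s waves would need to lengthen by tens of percent to close much of the gap, so I dismiss that. The 5 s waves will develop harmonics, with sharper crests and flatter troughs, but still repeat every 5 s.

I also wonder about reflections, since the 5 s train lasts five minutes and echoes can return within tens of seconds. With matched local heights, cancelling the difference would take a reflected amplitude of roughly 10 to 15%, with a surface antinode right at the mats. Long waves can reflect that much, but it also takes unlucky positioning, and your bare-bed gauges should reveal it as height varying along the flume. I see that as scatter around the prediction, with no reason to expect reversal.

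I expect near-bed velocity at the front of the mats to be roughly 25% higher for the 5 s group, about 0.18 against 0.14 m/s, with a stronger shoreward peak and a weaker, longer return flow.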